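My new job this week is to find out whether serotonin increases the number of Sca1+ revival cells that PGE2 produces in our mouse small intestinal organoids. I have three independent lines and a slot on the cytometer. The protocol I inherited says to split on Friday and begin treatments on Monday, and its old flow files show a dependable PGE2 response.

Monday would be Day 3, when the YAP activity triggered by splitting is fading. If serotonin merely keeps YAP going, I could miss it while PGE2 still looks fine. That pattern is established only for high-dose melatonin, but dosing earlier costs little.

I'll split on Monday instead, add serotonin or vehicle on Tuesday, refresh with or without PGE2 on Wednesday, and read everything on Thursday. Melatonin at 500 µM will check sensitivity. I'll call it enhancement if (combination − PGE2 alone) − (serotonin alone − vehicle) is reproducibly positive across lines.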